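You might see a worm's total body bending hold steady while a neuron becomes active, and decide that the neuron is unrelated to posture. You could be quite wrong. Bending includes both undulation and turning, and one can rise while the other subsides. Add components that disagree, and you lose the very change you came to measure. Now let's take that into a plant cell.

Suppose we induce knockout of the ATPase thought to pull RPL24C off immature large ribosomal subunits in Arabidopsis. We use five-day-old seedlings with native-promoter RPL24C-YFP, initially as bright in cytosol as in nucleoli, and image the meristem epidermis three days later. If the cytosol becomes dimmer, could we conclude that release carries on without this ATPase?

What is our total here? It's cytosolic brightness, and in place of undulation and turning we have bound and free protein. If the free pool loses more than the bound pool gains, the cell dims while its particles are jammed. We would be dismissing the ATPase on a number that cannot answer the question.

And dimming is what a block produces in these roots, even though yeast and human cells brighten. Our worm shows how a sum can mislead, but it doesn't explain the decline. That remains an open problem.

So we need a protein that is normally scarce in the cytosol and gets stranded there when RPL24C stays on. Use YFP-NOG1-1, a nucleolar factor whose dependence on that step we infer from yeast. Image both groups identically on day three, subtract background, and score a cytosolic increase. Then purify cytosolic 60S particles from callus on day six and confirm RPL24C enrichment by mass spectrometry.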